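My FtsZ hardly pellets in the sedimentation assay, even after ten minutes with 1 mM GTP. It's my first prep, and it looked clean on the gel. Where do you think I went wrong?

My best bet is that your protein is fine and the GTP is running out. FtsZ hydrolyses it quickly, so filaments can disassemble during the incubation and spin. Single filaments also pellet poorly, and a benchtop microfuge won't bring them down.

Assuming it's E. coli FtsZ, try 10 to 12 µM precleared protein in 50 mM MES pH 6.5, 50 mM KCl and 10 mM MgCl2. Potassium matters, so don't substitute sodium. Warm to 30 °C, add fresh, neutralised GTP to 2 mM, and within two minutes spin at about 250,000 g for ten minutes at 25 °C. Getting around half in the pellet is respectable. Mark the tube's outer side, as the pellet is nearly invisible.

Run a GDP control alongside, plus a GTP and GDP pair with 10 mM CaCl2 to bundle the filaments. If calcium gives a GTP-dependent pellet, your protein assembles and the trouble was recovery.

If nothing pellets, suspect the prep, since a clean gel says nothing about activity. Dialyse out leftover salt or imidazole and cleave any tag, then check GTPase activity or right-angle light scattering. Should those fail too, make a fresh batch with a calcium-assisted assembly and disassembly cycle to select active protein.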